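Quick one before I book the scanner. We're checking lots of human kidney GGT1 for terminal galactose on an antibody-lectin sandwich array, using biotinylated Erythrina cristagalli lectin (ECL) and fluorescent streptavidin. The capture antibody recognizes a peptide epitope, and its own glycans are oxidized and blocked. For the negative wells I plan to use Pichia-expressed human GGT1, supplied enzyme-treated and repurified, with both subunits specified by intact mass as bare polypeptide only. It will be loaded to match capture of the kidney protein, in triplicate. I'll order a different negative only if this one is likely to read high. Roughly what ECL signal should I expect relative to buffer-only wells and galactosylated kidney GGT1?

For this negative to read high, something in the well would have to hold either ECL or streptavidin. The obvious candidate is glycan left on the recombinant protein. ECL prefers terminal galactose, especially in N-acetyllactosamine, whereas ordinary Pichia makes mannose-rich glycans. An engineered strain or incomplete enzyme treatment might leave room for doubt, but your intact-mass specification covers both subunits. A remaining N-glycan, an O-linked mannose or even a single GlcNAc stub would add mass, so bare polypeptide leaves the lectin no sugar to recognize. A minor glycoform below the detection limit would be both scarce and unlikely to carry galactose.

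Carryover from the preparation is the next possibility. The treatment enzyme or a biotinylated yeast protein could in principle contribute, but the material has been repurified, and any survivor would also have to stay on an anti-GGT1 spot through the washes. Nothing you describe suggests that. Deglycosylated protein can be stickier, though matched capture and ordinary blocking give little reason to expect appreciable lectin retention.

The capture antibody could itself bind ECL, but its glycans are oxidized and blocked, and whatever background remains will also appear in the buffer-only wells. Conversely, the negative could look clean simply because it was never captured. A peptide epitope and loading matched for capture take care of that, so a low reading will reflect the absence of galactose on bound protein.

Expect the Pichia GGT1 to read at or very near the buffer-only wells and far below galactosylated kidney GGT1, with background-subtracted signal probably no more than a few percent of the kidney value. I am confident of that ordering, although the percentage is an estimate. Keep this negative, run your triplicates as planned and book the scanner.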